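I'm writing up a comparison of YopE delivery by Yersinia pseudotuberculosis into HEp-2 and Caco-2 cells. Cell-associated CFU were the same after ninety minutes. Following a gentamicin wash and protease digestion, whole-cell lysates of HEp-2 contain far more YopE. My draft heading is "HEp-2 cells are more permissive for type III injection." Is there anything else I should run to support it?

Yes, measure internalization. Equal CFU can conceal severalfold differences in uptake, and YopE from engulfed bacteria also survives your protease.

Infect chamber slides exactly as for the blot. Label surface bacteria with antibody, then fix, permeabilize and label all bacteria in a second color. Count double-labeled bacteria as external and second-color-only bacteria as internal, covering about 150 cells per line across independent experiments.

If HEp-2's excess YopE resembles its excess of internal bacteria, write "Greater cell-associated YopE accompanies greater internalization," although extra injection remains possible. If uptake is similar or negligible, your heading is reasonable.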